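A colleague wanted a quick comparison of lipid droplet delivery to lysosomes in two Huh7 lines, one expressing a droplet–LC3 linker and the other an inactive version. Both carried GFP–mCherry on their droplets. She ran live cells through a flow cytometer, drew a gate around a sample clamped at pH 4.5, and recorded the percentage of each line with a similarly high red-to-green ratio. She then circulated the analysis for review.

The gate assumes that lysosomes stay strongly acidic after receiving droplets. Heavy lipid delivery can raise their pH, leaving GFP partly fluorescent, so cells with the active linker could fall outside the gate despite substantial delivery. The clamped sample proves only that GFP can be quenched. For now, the plot should be labeled as acidification.

The essential addition is confocal imaging of sister cultures from both lines, with spectrally separate LAMP1 and neutral lipid labels. Classify droplets as enclosed or free in z-stacks. Take the 99th percentile of droplet red-to-green ratios in neutralized cells as a common cutoff. For each line, calculate (p − b)/(s − b), where p, s and b are the passing fractions of all, enclosed and free droplets. Use direct counts when s and b are close. These droplet-level rates cannot correct whole-cell cytometry percentages.

She should also stain unpermeabilized cells for LAMP1 and assay cellular and medium triglyceride after about six serum-free hours, because loaded lysosomes may expel their contents. Support for these effects is largely limited to engineered cell lines, and these checks will show whether hers are affected.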